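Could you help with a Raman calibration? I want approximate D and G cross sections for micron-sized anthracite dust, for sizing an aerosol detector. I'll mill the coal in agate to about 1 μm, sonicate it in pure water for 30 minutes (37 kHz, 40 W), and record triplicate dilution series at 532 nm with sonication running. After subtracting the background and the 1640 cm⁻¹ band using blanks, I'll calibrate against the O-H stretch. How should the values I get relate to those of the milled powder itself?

The D and G bands come from stacked aromatic carbon sheets. Could water alter them? It would have to change the bonding through much of the depth probed, roughly 100 nm, whereas it mainly wets surfaces and pores, and anthracite barely swells or reacts. Mild sonication mostly separates clumps. Immersion changes the optical coupling somewhat, but that is tolerable for sizing a detector, and the O-H reference largely cancels beam attenuation because both signals cross the same suspension.

Your values should therefore be good approximate cross sections for the milled powder itself at 532 nm and about 1 μm particle size, with essentially the same band positions and D/G ratio.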